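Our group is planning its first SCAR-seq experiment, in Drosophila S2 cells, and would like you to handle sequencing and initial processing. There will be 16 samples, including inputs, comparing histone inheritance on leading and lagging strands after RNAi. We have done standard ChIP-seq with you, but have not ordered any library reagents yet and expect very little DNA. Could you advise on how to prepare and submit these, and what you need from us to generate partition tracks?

We'd suggest submitting finished libraries, because adapters must be ligated before streptavidin capture and alkaline strand separation. Order a low-input, double-stranded ligation kit, such as KAPA HyperPrep, and compatible Y-shaped adapters with unique dual indexes and UMIs. Avoid standard tagmentation, which loses strand information.

Pilot one control ChIP, its input and a no-EdU sample first. Try 10 µM EdU for 15 to 30 minutes, and check incorporation after RNAi, since knockdown may slow replication. Take inputs through the same click reaction and capture, dilute adapters as the kit recommends, and choose PCR cycles by qPCR. If yield is poor, scale up cells before adding cycles.

Aim for 15 to 20 µl per library at 2 nM or more, unpooled in low-bind tubes, with traces showing no adapter dimers. Send weaker libraries for us to assess before reamplifying. A reasonable starting depth is 30 to 50 million read pairs each.

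For partition tracks, please send a sample sheet listing marks, RNAi targets, replicates, matched inputs, exact adapter product, indexes and UMI layout, plus your protocol stating which strand is retained. We would align to dm6 and calculate (forward − reverse)/(forward + reverse) from read 1 in smoothed 1 kb bins. IDT xGen UDI-UMI adapters are expected to read the nascent strand's complement, swapping leading and lagging, so with those we would multiply the score by −1. To confirm the sign, include a control of known bias made with the same adapters, such as H4K20me2 from MCM2-2A mouse cells, which favours the leading strand. Assigning leading and lagging strands also requires S2 fork directionality data, ideally OK-seq, or an origin list as a rougher substitute.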